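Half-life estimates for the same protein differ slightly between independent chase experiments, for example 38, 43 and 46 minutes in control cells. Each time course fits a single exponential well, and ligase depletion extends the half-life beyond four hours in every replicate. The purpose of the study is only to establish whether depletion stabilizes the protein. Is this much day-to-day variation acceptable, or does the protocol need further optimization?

Yes, that variation is acceptable, and the protocol needs no further optimization. Your control half-lives average about 42 minutes with a standard deviation of 4 minutes, which is good reproducibility for a chase. Depletion extends the half-life more than fivefold in every replicate, far beyond that scatter.

I would write it up as follows:

1. Normalize each time course to its own zero point and plot the fraction remaining on a logarithmic axis, showing all replicates beside a representative blot and confirmation of depletion.
2. Fit each control experiment separately and report the mean and standard deviation.
3. Report the depleted half-life as "greater than four hours" if the chase ended there, since extrapolating from a nearly flat curve is unreliable.
4. If you need a statistical test, compare decay rate constants or the fraction remaining at one shared time point, paired by experiment.

There is no need to lengthen the chase for an exact value, particularly with cycloheximide, whose toxicity makes late points harder to interpret. If the result rests on a single siRNA or guide, any further effort is best spent on a second reagent or a rescue. Otherwise, you have shown that depletion stabilizes the protein and can move on.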